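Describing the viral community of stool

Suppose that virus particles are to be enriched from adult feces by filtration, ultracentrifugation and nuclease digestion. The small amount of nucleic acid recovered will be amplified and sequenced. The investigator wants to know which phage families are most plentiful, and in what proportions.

Reserve some extract before amplifying. Use short-amplicon qPCR, at several sites per genome, to compare the ratio of a resident Microviridae phage to a dsDNA phage before and after amplification.

Changing amplification methods cannot replace this check. Both multiple displacement and sequence-independent single-primer amplification can yield roughly 90% Microviridae reads, and their agreement does not establish true abundance. Paired evidence involves very few donors and varies by laboratory, so test your own material.

If the ratio rises, measure abundance without amplification. If it holds steady, investigate enrichment and the donors.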